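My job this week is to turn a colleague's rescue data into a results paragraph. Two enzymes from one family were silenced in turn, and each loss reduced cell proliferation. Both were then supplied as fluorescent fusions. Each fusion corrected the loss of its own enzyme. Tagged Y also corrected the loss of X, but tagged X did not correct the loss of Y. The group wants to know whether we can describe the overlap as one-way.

Which of these results can I lean on? Y replacing X stands, since it managed that even with a tag. The claim of one-way overlap rests on X failing, and we have never tested native X.

I am tempted to trust the fusion because it rescues its own knockdown completely. But covering for Y might take more activity, or a contact that the tag obstructs. Self-rescue would reveal neither problem.

I'll ask for silencing-resistant, untagged X and Y with a separately expressed marker. We should put each into both knockdowns, next to the fusions and empty vector, and measure proliferation against unsilenced cells. An immunoblot will show whether the amounts are comparable.

Should untagged X cover for Y, the overlap runs both ways at that dose. I can call it one-way only if untagged X fails despite sufficient protein and self-rescue, with untagged Y succeeding. Too little is known to guess the odds.

For now I'll write: "Tagged X rescued depletion of X but not Y. Substitution by untagged X remains untested."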